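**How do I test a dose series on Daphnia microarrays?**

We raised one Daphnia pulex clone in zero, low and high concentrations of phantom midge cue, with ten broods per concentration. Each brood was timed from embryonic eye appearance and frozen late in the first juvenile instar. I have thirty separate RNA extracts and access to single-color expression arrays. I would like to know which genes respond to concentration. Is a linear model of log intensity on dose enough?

**Best answer**

It also needs each brood's molt phase. Equally old broods can split into those already in premolt and those still approaching it, and this can shape expression more than the cue does. If laggards collect at the high dose, genes that rise before molting will appear repressed by it. Neither changing instruments nor adding replicates removes that bias.

1. Keep one brood per array, with similar sibling numbers. Run every good extract, since matching will cost you samples.
2. Normalize the arrays and find the probes for chitin synthase 1 (kkv) and neverland1 (nvd1). Both transcripts climb from low in postmolt to high in premolt. If probes are missing, use RT-qPCR with stable reference genes.
3. Run a principal component analysis on about 500 highly variable genes and color the broods by each marker. Name sub-stages from those clusters and colors.
4. Count broods by dose and sub-stage. **Compare doses only inside a sub-stage where each is replicated.** This is your main protection. Report the counts and exclusions, and exclude nothing if the markers show no split.
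5. Score the remaining phase variation as the first principal component of the two markers' normalized log intensities. If you add other sampling stages, use the residuals of that score regressed on stage.
6. Within each stage, compare `~ phase + dose` with `~ phase`. For log intensities, a nested F test takes the place of the likelihood-ratio test used on counts.
7. Confirm that scores overlap across doses, because otherwise dose and phase are inseparable. Inspect fold changes before and after adjustment. Examine cuticle and protease genes closely, but retain them, as many respond to both molting and cue.

The evidence for sub-stages is limited to one clone, so let your own plot decide. Adjustment also removes any effect the cue has through delayed molting. That delay is unproven, but you can look for it by modeling phase against dose.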